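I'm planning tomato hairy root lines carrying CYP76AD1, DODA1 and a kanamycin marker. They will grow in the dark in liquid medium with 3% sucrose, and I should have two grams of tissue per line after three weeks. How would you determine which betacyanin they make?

You're relying on the roots to finish a molecule, and they may have several ways to do it. Close variants often give the same reading and get recorded as the famous one. Cell biologists face this with FRNK, an independently made protein whose size and antibody binding mimic a fragment of focal adhesion kinase. For you, m/z 551 and absorbance near 538 nm would suggest betanin even if none were present.

Those two genes in Nicotiana benthamiana apparently yield mostly gomphrenin I, probably through a host enzyme that puts glucose on betanidin's position 6 instead of 5. Whether tomato does so needs testing. Run your extract on a C18 gradient that resolves gomphrenin I and betanin standards, and assign by retention time. Then co-inject each standard in turn, looking for one larger, undivided peak.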